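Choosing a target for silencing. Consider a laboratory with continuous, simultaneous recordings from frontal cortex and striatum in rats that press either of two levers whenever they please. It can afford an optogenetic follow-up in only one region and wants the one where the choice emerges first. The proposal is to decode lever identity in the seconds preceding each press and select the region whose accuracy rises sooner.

This rule may simply select the slower region. Press-aligned data exclude states that produced no press, and the remaining classes stay separable backward over a span governed by relaxation time, even without predictive value.

Base the comparison on forward prediction instead. Sample past-only windows regularly throughout waiting, regardless of presses. Label each with the next lever and with left, right or nothing at several horizons. On held-out blocks with natural class frequencies, calculate each region's log-loss improvement over a model without neural activity, scoring choice and timing separately.

Before interpreting aligned onsets, cluster each region's activity, estimate transitions at step Δt, and compare τ = −Δt/ln|λ|, where λ has the second-largest eigenvalue magnitude. Simulate each region with presses released from lever-associated states by an independent, rate-matched random gate. If aligned decoding reproduces the ordering, that ordering cannot justify the target. Shuffling labels cannot test this.

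Prefer the region that forecasts choice further ahead. If neither does, the question remains open. Because this approach rests on simple models, confirm the ranking across animals before committing.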